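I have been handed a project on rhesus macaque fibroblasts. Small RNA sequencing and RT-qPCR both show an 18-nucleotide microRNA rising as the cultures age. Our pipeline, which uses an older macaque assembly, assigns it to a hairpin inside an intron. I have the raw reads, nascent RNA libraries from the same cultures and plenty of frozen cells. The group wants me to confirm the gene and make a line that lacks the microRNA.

Before I order guides, I need to know where this RNA is made. Older assemblies omit most ribosomal DNA (rDNA), so its products can be assigned to chance matches elsewhere. A sequence of length L has about 2G/4^L such matches in G bases, or roughly 0.09 here. Human miR-1275 and miR-4466 are my warning, since both are annotated on chromosome 6 yet also match transcribed rDNA.

My first and most useful step is to search a complete assembly with the mature sequence. The hairpin is a poor query because its flanks may belong to the wrong locus.

If rDNA matches, I will realign the raw reads with multimappers retained and rDNA filters off. For counting, I will use one whole macaque rDNA unit including its intergenic spacer, the annotated locus and housekeeping controls. That unit collects reads from many copies, so its signal will be inflated.

Next I will compare candidates strand by strand, using PRO-cap for starts and PRO-seq for nascent 3′ ends. I want boundaries that fit the RNA and reads extending beyond the shared sequence. Inside the transcribed spacer, ribosomal precursor would swamp these assays. There I would use NET-seq with α-amanitin and rRNA depletion, seeking reproducible peaks about 50 nucleotides wide with predicted hairpins. I will confirm boundaries in a second cell type.

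The fraction surviving deletion is mature output from other sources divided by total mature output. Neither transcription nor copy number gives me that, because transcripts may never mature and many repeats are silent. Even miR-1275 can lose its signal when its annotated gene is deleted.

Findings differ between labs, so the deciding test must happen in our fibroblasts. I will measure mature RNA in sequence-confirmed clones and parental cells, with a synthetic RNA pool lacking the target as my blank. Depleting Dicer or Microprocessor cannot substitute, since rDNA-matching RNAs often persist without them.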